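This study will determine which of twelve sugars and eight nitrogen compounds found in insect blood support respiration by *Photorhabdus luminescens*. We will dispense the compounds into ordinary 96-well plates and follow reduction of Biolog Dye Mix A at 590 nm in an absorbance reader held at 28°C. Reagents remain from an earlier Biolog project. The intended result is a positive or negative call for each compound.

Calls will be based on cells suspended in ammonium-free M9 salts with 1× dye. Leftover IF-0a will be reserved for a pilot, because its reported inhibition of *Photorhabdus* growth and respiration would produce false negatives on any reader.

Sugar wells will contain 0.05% w/v Casamino Acids, as inorganic nitrogen does not support the strains characterized so far. Nitrogen wells will instead contain 20 mM D-mannose, with glutamine as the positive control.

Because the size of the inhibition is unknown, the pilot will compare the fluids at equal dye and cell density, each with both supplements. Lower absorbance gains in IF-0a will implicate that fluid. We will also titrate Casamino Acids and adopt the smallest amount giving strong signal with mannose and little without.

Suspensions at 85% transmittance will be diluted 1:100, and 100 µL wells will be read every 15 minutes for 48 hours on three plates. A compound will count as positive when all three curves stay above their matching no-substrate controls. We will make no claims about growth.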